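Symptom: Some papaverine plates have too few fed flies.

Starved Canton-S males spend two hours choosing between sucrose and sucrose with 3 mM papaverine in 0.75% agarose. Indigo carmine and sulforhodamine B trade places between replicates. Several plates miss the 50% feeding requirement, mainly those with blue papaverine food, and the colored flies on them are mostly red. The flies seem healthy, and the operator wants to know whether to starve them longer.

Likely cause: The flies may have eaten a meal you can no longer see. Papaverine reduces the visibility of indigo carmine over time, so blue flies can be scored as empty and purple flies as red. On those plates, participation is a minimum and avoidance is probably exaggerated. Longer starvation will not fix this, nor will averaging across replicates.

Remedy: Stop trading the dyes. Always add 0.5 mg/mL sulforhodamine B to the papaverine food and 0.25 mg/mL indigo carmine to the plain food. Keep alternating positions, and assess color bias on separate red-versus-blue sucrose plates.

Set aside every blue-papaverine plate, including those that passed. From the remainder, report colored flies over total flies, apply the 50% requirement, and compute (red − blue)/(red + blue + purple). An index below zero shows avoidance.

Confirmation: The speed and extent of fading are not established. Inspect each dye in food with and without 3 mM papaverine, when fresh and after your usual storage plus two hours. Also dissect flies given each dyed food alone. Pale guts by themselves could simply mean low intake, so read the two checks together.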